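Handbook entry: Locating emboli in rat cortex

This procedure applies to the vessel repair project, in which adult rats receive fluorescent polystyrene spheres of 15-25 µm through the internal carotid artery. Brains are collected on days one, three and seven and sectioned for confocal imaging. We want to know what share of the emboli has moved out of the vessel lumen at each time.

1. Keep the collection days as planned. Sampling must move into the first hours when rats receive small fibrin clots, which can become undetectable within a day. These emboli are polystyrene and do not degrade, so they will still be there to score on day seven.

2. Keep the dose low, because the spheres themselves block vessels and make the barrier leak.

3. Give intravenous lectin before collection and stain the sections for laminin. These labels mark the perfused vessels and the basement membrane.

4. Exclude animals with few or no spheres. Since the material cannot dissolve, an empty brain points to failed delivery.

5. Score each sphere as within the lumen, outside the lumen but within laminin, or beyond laminin. This separates spheres that are leaving from those that have left.

6. Divide each count by that animal's total, so that rats with different loads can be compared. Expect nearly all spheres to be inside vessels on day one and roughly half to be leaving or outside after a week, which makes the last group essential.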